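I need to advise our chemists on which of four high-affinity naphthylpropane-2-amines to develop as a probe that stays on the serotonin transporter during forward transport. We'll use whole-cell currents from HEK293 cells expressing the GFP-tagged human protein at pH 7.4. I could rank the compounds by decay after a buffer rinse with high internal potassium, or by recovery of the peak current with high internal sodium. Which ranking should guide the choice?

Use the potassium recordings, but end each application in saturating blocker before ranking anything. A buffer rinse could reward the compound that rebinds most, and slow peak recovery in high sodium doesn't establish slow release during forward transport.

First test each compound and serotonin near saturation and at tenfold more, because not all labs see the same behavior. These amines can give small, bell-shaped responses at pH 7.4. If there is a downturn or rebound, compare with pH 5.5, using 10 mM MES instead of 10 mM HEPES and a pH 7.2 pipette. Keep acid provided it helps and serotonin's response holds up.

Acid restores saturation without ruling out rebinding. So step from a low, nearly saturating concentration, around 1.5 µM, directly into 100 µM cocaine at pH 5.5 within 100 ms. Fit single exponentials, including for identically treated serotonin. Apparent differences can vanish completely. Check 15 µM too, allowing for some residual slowing.

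Advance a compound only if it stays slow at low concentration and pH with verified fast block. If all match serotonin, tell the chemists these data identify no winner.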